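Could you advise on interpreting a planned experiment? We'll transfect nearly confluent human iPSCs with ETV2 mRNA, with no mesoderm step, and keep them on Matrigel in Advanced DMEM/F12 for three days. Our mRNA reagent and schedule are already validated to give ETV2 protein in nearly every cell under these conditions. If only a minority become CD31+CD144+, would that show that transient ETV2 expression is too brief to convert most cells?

Poor delivery would ordinarily be the first suspect, but your validation covers it. The untested assumption is that a fortified medium merely keeps the cells alive. Ready-made formulations can include signals that affect differentiation, and a weak response in them is easily blamed on the treatment.

Yours contains insulin. When ETV2 comes from a doxycycline-inducible transgene, adding insulin lowers purity, and Advanced DMEM/F12 gives about 30% where plain DMEM/F12 gives over 90%. The reasons are only partly understood, and the ranking may not carry over to mRNA. Still, you might understate what a short pulse can do and abandon a workable method.

Before concluding anything about duration, test plain, insulin-free DMEM/F12, the medium of choice for transgene-driven induction. Seed about 2 million cells per six-well well, since numbers are likely to fall, and rinse away the maintenance medium next day. Give identical transfections in plain medium, plain medium plus insulin, and Advanced medium, confirming comparable ETV2 expression. At 72 hours, measure purity and viable cell number. If the medium is the limitation, the plain wells should be the purest.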